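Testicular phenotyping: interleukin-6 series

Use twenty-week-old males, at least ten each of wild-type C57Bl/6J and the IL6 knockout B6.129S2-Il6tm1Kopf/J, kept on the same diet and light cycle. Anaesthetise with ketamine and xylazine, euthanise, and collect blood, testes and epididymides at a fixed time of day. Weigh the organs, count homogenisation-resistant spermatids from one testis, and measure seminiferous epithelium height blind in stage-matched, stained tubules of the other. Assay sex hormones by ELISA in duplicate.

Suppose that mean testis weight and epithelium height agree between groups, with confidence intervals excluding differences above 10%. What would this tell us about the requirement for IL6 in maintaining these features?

We can only learn about a requirement for IL6 if these mice really lack it, so let's start with the allele. If they still made active cytokine, matching testes would tell us little. However, this line carries a disruption in the second exon, early in the coding sequence, and is a well-established functional null. To hide a requirement, some residual product would have to be secreted, fold properly and signal at nearly adequate levels. We have no good reason to expect that, and because the mutation is in the germline, no other tissue can supply the missing protein.

Next we consider background. The allele originated in 129-derived cells, and mouse strains do differ in testis size. But the line is backcrossed to C57BL/6J, making that a reasonable control. The remaining 129 DNA would have to cancel a real IL6 effect in both measurements, which is an unlikely coincidence.

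Finally, IL6 has been absent throughout development, so related cytokines that signal through gp130, such as LIF, could cover for it. That limits what we can say about sudden removal in an adult. It does not undermine the question of whether a mouse can build and maintain these features without IL6.

Since our confidence intervals exclude differences above 10%, we have positive evidence of similarity. We conclude that IL6 is not required to maintain testis weight or seminiferous epithelium height within 10% of normal in twenty-week-old mice on this background under these conditions. Smaller effects remain possible, as do roles during inflammation or ageing. Sperm production and hormone levels could still differ, and we should judge those from the spermatid counts and ELISAs.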